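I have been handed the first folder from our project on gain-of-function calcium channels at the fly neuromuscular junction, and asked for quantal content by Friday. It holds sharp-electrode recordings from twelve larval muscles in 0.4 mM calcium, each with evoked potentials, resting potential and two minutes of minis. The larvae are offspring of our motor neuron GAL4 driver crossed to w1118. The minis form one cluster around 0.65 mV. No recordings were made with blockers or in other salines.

The cross is driver to w1118, so these larvae carry no mutant channel transgene. They are the project's controls, and their single cluster of minis near 0.65 mV is what I would expect from ordinary terminals.

I would distrust minis at a hyperexcitable synapse. There they can stay inflated, probably by multivesicular release, even once tetrodotoxin or calcium removal has eliminated giant events. I would then need the first peak of evoked amplitudes in calcium low enough for most stimuli to fail. Nothing in this folder calls for that, so I will use the mean mini as the quantal size and work with the recordings I have.

1. I will check each recording for a stable resting potential and consistent nerve excitation, applying the same acceptance criteria to all twelve.
2. I will detect minis with fixed settings, inspect them to remove noise and overlapping events, and average them to get q for each muscle.
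3. I will measure the evoked responses from baseline to peak and average them to get V for that muscle.
4. I will calculate V/q as the uncorrected quantal content.
5. I will also calculate m = V/[q(1 − V/D)], with D equal to the reversal potential minus that muscle's resting potential. Quanta add less voltage as the membrane approaches reversal, and this formula approximately compensates.
6. I will summarize the per-muscle values with their spread, giving the number of larvae, the calcium concentration and the reversal potential I assumed.

That is enough for Friday, and I have no reason to request more rig time for these animals. I will label the results clearly as driver controls. When larvae that actually express the mutant channel arrive, their quantal size will need its own measurement.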